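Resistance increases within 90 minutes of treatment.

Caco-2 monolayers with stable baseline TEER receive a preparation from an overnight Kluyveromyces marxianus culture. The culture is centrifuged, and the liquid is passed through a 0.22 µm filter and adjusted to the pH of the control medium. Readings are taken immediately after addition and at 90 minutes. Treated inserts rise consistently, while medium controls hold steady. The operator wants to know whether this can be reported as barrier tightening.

An early rise is misleading when live yeast are sitting on the monolayer. For roughly six hours they can push resistance up regardless of what the junctions are doing, possibly because they accumulate on the surface, and tracer flux is then needed. In this preparation, the filter has removed the yeast. TEER is therefore a suitable readout and can be interpreted in the normal way.

1. Subtract the resistance of a blank insert from each reading, and multiply by the membrane area.
2. Express each insert's 90-minute value as a percentage of its value immediately after addition.
3. Compare those percentages with the medium controls across independent cultures, using readings taken at the same temperature.

If the difference is reproducible, report that the cell-free supernatant increased TEER, consistent with tightening of the barrier. There is no need to repeat the experiment with dye to support that statement. Keep the claim to the supernatant and the period measured, since contact with the living organism was not tested.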